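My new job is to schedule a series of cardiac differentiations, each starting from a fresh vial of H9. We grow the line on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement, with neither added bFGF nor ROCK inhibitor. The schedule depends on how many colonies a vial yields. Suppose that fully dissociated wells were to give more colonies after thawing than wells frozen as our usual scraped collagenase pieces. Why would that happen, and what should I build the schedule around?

That is the result I should expect. Under these conditions, H9 frozen as Accutase single cells yields more colonies than H9 frozen as scraped collagenase clumps.

Nobody has established why. A dissociated well might supply more separate starting units, with more even uptake of cryoprotectant, but that idea has not been tested. Alternatively, the scraper might injure or lose cells, in which case gently lifted pieces could do just as well. My colony counts would not distinguish these explanations, and under either one I gain by giving up the scraped harvest.

I also need to resist helping the thaw along with bFGF. Thawed single cells make fewer colonies as the dose climbs to the customary 4 ng/ml, leaving me fewer to expand for each cardiac run.

I will verify karyotype and pluripotency markers before freezing and again after recovery. Each vial will hold one well, dissociated with Accutase according to the manufacturer's directions. Ahead of each expansion and differentiation, I will book 12 days of recovery on mesenchymal feeders with no added bFGF.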